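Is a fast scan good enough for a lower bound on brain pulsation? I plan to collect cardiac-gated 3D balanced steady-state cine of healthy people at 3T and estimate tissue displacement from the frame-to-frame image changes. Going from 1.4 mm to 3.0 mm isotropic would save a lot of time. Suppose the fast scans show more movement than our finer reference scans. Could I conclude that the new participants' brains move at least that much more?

No, because the fast protocol could produce that result by itself. With 3D q-aMRI, which uses phase-based optical flow, human brain motion fields look consistent between 1.2 and 1.8 mm isotropic. Go coarser, up to 3.0 mm, and the estimated displacements are larger. You therefore cannot treat the quick scan as a lower bound. Giving both datasets the same matrix and the same smoothing in millimetres still leaves the increase.

You may wonder why bigger voxels would read higher. The likely explanation is partial volume, meaning that tissue and fluid share a voxel. The algorithm assumes that material keeps its brightness as it moves, so other brightness changes can be taken for motion. It is also possible that filters specified in voxels contribute, since they cover more anatomy in a coarse image. Neither explanation is confirmed, but your choice of protocol is the same whichever is right.

Match your reference scans by acquiring at 1.4 mm isotropic, reuse their processing settings, and admit no 3.0 mm data to the comparison.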